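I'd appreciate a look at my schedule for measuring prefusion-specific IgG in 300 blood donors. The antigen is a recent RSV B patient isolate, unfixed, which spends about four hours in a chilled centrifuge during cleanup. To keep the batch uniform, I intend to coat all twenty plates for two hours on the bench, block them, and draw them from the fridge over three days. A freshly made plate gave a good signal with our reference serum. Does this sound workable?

Drop the refrigerated storage and prepare only the plates you can use immediately, coating at a controlled 20 °C. Cold destabilizes many RSV patient isolates, and you cannot count on blocking to protect them. Later plates could carry the same total F but much less prefusion F, making later donors look weaker. Your fresh plate says nothing about that. Avoid leaving plates or spare virus on the bench for days as well, because prefusion F also fades there.

Little is known about how plate-bound virions respond, so test storage directly if batching is important. Read plates fresh and after 12, 24 and 72 hours at both 4 °C and 20 °C. Count the four centrifuge hours as cold exposure. Use triplicate wells for AM22, which reports prefusion F (P), and for palivizumab, which reports total F (T), and subtract blanks. Retention is the stored plate's P/(P + T) divided by the fresh plate's.

Accept storage only if retention remains close to one and total signal is adequate. Run both controls alongside the donors on every plate.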